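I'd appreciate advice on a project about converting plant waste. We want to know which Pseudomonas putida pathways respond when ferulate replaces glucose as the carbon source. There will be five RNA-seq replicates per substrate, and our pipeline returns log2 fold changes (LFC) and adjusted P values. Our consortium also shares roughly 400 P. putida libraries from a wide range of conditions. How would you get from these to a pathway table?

I'd allow for two results columns. A plain LFC ranking may reward genes for being changeable in general. That relationship holds in P. aeruginosa and several other bacteria, although its effect on pathway hits is established only in Mycobacterium tuberculosis. Test your organism this way.

First, filter and normalize the consortium libraries and convert them to log2(RPKM + 1). Fit a LOESS curve of gene standard deviation against mean. Each gene's residual plus the average fitted value is its transcriptional plasticity, TP.

Second, take your genes with adjusted P < 0.05 and calculate Spearman's correlation between TP and |LFC|. If there's no positive trend, or too few genes for a stable curve, use LFC only.

Otherwise, smooth log10|LFC| against log10(TP) by LOESS, handling induced and repressed genes apart. Compute sign(LFC) × (10^e + 10^m), where e is the departure from the curve and m its mean fitted value. Run enrichment on this score and on the same genes' LFC.

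We don't know that adjusting improves accuracy. Put both results in the table, confirm adjustment-only pathways in an independent experiment, and keep LFC-only pathways in play.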